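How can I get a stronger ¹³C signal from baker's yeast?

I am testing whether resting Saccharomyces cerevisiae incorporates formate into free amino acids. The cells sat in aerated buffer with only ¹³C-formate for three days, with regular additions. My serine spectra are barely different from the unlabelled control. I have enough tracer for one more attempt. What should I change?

Most people would incubate longer, but try harvesting at about 24 hours. Free amino acids can gain label and then lose it despite refeeding, probably because cells living on formate starve and unlabelled biomass carbon dilutes the pools.

Assay formate at each addition, every 5 to 12 hours. Divide the concentration lost since the previous feed by elapsed time and cell density, and harvest sooner if this rate falls sharply. The timing is only roughly established, in a different yeast, so keep a little suspension until day three for comparison.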